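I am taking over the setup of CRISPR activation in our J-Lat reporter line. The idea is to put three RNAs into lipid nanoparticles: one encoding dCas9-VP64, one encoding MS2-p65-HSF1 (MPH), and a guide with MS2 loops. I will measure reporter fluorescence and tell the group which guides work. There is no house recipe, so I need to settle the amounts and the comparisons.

Equal parts against untreated cells is tempting, but I could end up approving an inactive guide. In J-Lat, an oversupply of MPH can switch the reporter on without targeting, though how strongly is unclear.

So my starting recipe is 0.8 parts dCas9-VP64, 0.00625 parts MPH and 1 part guide by mass. Every run gets untreated cells and a matching dose of the same mix with a scrambled MS2-loop guide. If that control brightens, MPH comes down first. I'll call a guide active only when it clearly beats its scrambled partner.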